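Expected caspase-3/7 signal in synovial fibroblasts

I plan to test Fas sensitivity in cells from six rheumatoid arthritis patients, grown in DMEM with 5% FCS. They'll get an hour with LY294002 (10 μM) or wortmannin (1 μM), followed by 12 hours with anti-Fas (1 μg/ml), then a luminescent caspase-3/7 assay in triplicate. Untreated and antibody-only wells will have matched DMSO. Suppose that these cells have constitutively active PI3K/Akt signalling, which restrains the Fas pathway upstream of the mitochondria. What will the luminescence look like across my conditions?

If Akt is restraining the pathway upstream of the mitochondria, I expect Fas ligation alone to produce limited executioner caspase activity. Blocking PI3K should release that restraint, allowing more cytochrome c release and more caspase-3/7 activation. Both doses are suitable, and although wortmannin is short-lived in medium, its covalent binding should cover the early signalling.

Could the drugs simply kill the cells themselves? To explain the increase, they would have to cause about as much caspase activation alone as the combination adds over antibody. I think that is unlikely in these fairly death-resistant fibroblasts, in 5% serum, over 13 hours at ordinary doses. I would add inhibitor-only wells to measure that contribution before calling it sensitisation, but I expect them to sit near baseline.

So I expect the lowest luminescence in untreated wells, a modest rise with anti-Fas alone, and a clearly higher signal with either LY294002 or wortmannin plus anti-Fas. The size of the increase will vary among the six patients, and I wouldn't predict a reliable ranking between the two inhibitors.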